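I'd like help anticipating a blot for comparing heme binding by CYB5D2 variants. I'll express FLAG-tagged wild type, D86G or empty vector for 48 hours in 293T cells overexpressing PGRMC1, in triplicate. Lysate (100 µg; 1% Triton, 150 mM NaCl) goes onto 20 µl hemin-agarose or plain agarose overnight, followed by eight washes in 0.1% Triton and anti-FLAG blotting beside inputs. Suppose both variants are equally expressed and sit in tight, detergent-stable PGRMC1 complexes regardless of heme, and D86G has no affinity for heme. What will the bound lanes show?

I first need to count what can bind the beads. Hemin-agarose typically carries a few micromoles of hemin per millilitre, so 20 µl offers roughly tens of nanomoles. If overexpressed PGRMC1 makes up 0.1 to 1% of the 100 µg lysate, at about 25 kDa that is roughly 4 to 40 picomoles, and CYB5D2 is probably in a similar range. Even if only 1% of the hemin is accessible, there should be room for both, so competition for sites will not separate the variants.

My concern is that PGRMC1 itself binds heme, while the blot detects FLAG however it reached the beads. D86G sits in a tight PGRMC1 complex, so it can be carried down without touching hemin. Could PGRMC1 already be filled with cellular heme? Some will be, but overexpression should leave an unoccupied fraction, and an overnight incubation with excess immobilised hemin allows exchange. Capturing just a few percent of the complexes would give roughly nanograms of FLAG protein, which is readily detectable.

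Would eight washes remove it? They dilute free protein enormously, but the complex is detergent-stable, and 0.1% Triton is milder than the lysis buffer. PGRMC1 that releases hemin can also rebind within the beads. Plain agarose will not expose this route because it depends on hemin, and free hemin would compete away both direct and indirect binding.

I therefore expect FLAG bands in the hemin-bound lanes for both wild type and D86G, probably of broadly similar strength, although wild type may be stronger through its own site. Inputs will match, and the empty-vector and plain-agarose lanes should be essentially blank. The blot would misleadingly suggest that D86G still binds heme. To compare direct binding, I would use purified variants verified free of PGRMC1, ideally with a heme absorbance titration, or repeat the pull-down in PGRMC1-knockout cells.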